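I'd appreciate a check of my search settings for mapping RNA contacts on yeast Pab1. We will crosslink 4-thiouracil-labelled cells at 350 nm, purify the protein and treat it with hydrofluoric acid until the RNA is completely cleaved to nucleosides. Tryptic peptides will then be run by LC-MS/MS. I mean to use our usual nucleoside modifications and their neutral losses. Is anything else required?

Your settings fit this preparation. An extra mass is called for when such yeast samples go through prolonged nuclease P1 digestion and TiO₂, where a two-phosphate adduct (+385.9916 Da) is identified more often than the expected monophosphate (+306.0253 Da). Complete hydrofluoric acid cleavage leaves your adducts with no phosphate, so neither mass applies.

Allow two missed trypsin cleavages, filter at a 1% false discovery rate and inspect the fragments that locate each site. Run the search with your nucleoside list as planned.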